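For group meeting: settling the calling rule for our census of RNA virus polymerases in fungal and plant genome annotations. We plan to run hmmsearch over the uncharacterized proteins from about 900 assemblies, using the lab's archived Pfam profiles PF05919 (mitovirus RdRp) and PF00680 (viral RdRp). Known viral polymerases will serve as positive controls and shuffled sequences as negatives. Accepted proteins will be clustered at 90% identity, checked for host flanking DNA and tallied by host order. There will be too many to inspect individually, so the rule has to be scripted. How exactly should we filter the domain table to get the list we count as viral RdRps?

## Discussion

The usual rule would accept domains passing each profile's Pfam gathering threshold. That handles chance matches, and known polymerases test sensitivity. Shuffled sequences, however, lack the real homology that could cause false calls here. Uncharacterized plant and fungal proteins include enormous numbers of retrotransposon products, along with organellar intron proteins, whose reverse transcriptases share the polymerase palm and similar catalytic aspartate motifs with RdRps.

A broad profile such as PF00680 could therefore match reverse transcriptases while rejecting every shuffle. How often these archived versions do so is uncertain, but even a low rate could rival the number of true viral sequences. The later steps would not rescue the count: clustering retains diverse retroelements, and host flanking DNA is expected for both retroelements and integrated viral genes. A stricter score or length cutoff alone would sacrifice divergent or fragmentary viral copies without establishing which family fits best.

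The rule should therefore make families compete. Run hmmsearch with the gathering thresholds to collect candidates, then scan those proteins against a full Pfam release plus the two archived profiles, retaining overlapping hits. Count a protein only if its RdRp domain passes both sequence and domain gathering thresholds and a viral RdRp family has the highest domain bit score over that region. Treat hits as competing when they overlap by at least half the shorter alignment. Set aside as ambiguous any case where a non-RdRp family, particularly a reverse transcriptase such as PF00078 or PF07727, comes within ten bits. Count each protein once before clustering.

The ten-bit margin is a starting choice, so check it before the full run by using real plant and fungal reverse transcriptases as negatives alongside the known viral positives. This competitive filter is very likely to give a more trustworthy census than thresholding the two-profile table alone.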